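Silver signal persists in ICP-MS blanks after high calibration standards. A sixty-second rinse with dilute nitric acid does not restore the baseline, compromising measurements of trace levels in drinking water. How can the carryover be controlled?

Add hydrochloric acid to the rinse, starting with 2% nitric acid plus 1 to 2% HCl. Trace chloride deposits silver in the introduction system, whereas excess chloride keeps it dissolved.

1. Rinse for two minutes, then run consecutive blanks to establish the time needed.
2. Match standards, blanks and samples at about 1% nitric acid and 0.5 to 1% HCl, and protect them from light. Chloride interferes with arsenic and vanadium, so use helium mode or corrections as your method permits.
3. Lower the top standard to 5 or 10 µg/L, run standards in ascending order, and dilute any samples above that range.
4. If memory persists, try 0.1% thiourea in 1% HCl, followed by the normal rinse. Keep it away from concentrated nitric acid.
5. If the baseline remains high, replace the pump and uptake tubing, then clean the probe, nebulizer, spray chamber and cones.

Steadily falling blanks indicate carryover, while a constant signal suggests a contaminated blank or stubborn deposits. Aspirate a fresh blank through new tubing, bypassing the autosampler: if the signal drops, the source is in what you bypassed or replaced. Before running samples, confirm that a blank following the top standard meets your method's limit and that a low standard recovers properly.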